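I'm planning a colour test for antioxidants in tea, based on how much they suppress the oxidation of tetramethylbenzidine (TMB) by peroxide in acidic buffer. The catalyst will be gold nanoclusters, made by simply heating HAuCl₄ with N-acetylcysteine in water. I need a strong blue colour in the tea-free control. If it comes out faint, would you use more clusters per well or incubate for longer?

Your synthesis leaves pH uncontrolled. Glutathione-capped gold clusters oxidise TMB roughly 30 times faster when grown at pH 10 than at their unadjusted pH of about 2. N-acetylcysteine may behave differently, so check before taking either option. Spend a day or two making small batches: one unadjusted, one at an intermediate pH and one at pH 10, adding NaOH before heating. Compare initial rates in the same acidic buffer at equal measured gold concentration. Switch if an adjusted batch is several times faster. Otherwise, keep your recipe and use more clusters.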